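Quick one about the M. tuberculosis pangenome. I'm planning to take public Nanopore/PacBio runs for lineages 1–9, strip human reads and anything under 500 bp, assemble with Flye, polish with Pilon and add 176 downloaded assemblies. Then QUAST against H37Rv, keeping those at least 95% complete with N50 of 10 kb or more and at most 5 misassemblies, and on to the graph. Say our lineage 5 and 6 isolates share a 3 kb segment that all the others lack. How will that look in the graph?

A shared 3 kb segment would normally form a bubble, but only if its carriers reach the graph, and I doubt yours will. QUAST treats the reference as the truth and, by default, scores a misassembly when adjacent alignments disagree by more than about 1 kb. A correctly assembled 3 kb insertion can count, as can real deletions and IS6110 copies, at about 1.36 kb each, in different positions.

One such event would be harmless, but your allowance is five. Lineages 5 and 6 are distant from H37Rv, which belongs to lineage 4. Both lack RD9 and retain TbD1, lineage 6 also lacks RD7, RD8 and RD10, and both differ from H37Rv at many IS6110 sites. Even perfect assemblies should exceed the limit. Fragmented ones might slip through, because differences at contig ends go uncounted, so the filter could actually favour poorer assemblies.

I would drop that cutoff and judge structure by mapping each isolate's reads to its own assembly, alongside contiguity, gene completeness and contamination checks. Tabulate retention by lineage too.

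As planned, the segment will most likely be missing from the graph, because most or all of its carriers will have been discarded. With the filter replaced, you should see a bubble in which lineages 5 and 6 pass through an extra 3 kb while all the others go directly between its flanks.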